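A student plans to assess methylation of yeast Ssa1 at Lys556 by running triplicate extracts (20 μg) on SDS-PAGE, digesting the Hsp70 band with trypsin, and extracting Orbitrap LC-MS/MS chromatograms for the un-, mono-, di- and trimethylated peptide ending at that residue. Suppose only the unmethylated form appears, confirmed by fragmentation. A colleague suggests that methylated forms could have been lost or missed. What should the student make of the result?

I'll follow a methylated molecule through the steps. SDS, heating, reduction and alkylation won't remove lysine methyl groups. Methanol and acid during staining can esterify acidic residues, but that adds false methyl signals. Gel extraction, plastic and the reversed-phase column can lose short peptides, and ionisation can vary, but methylation is unlikely to change recovery enough to erase an abundant form while its unmethylated counterpart remains clear.

Trypsin worries me much more, because it recognises the very side chain being modified. It cuts poorly after monomethyllysine and essentially not at all after di- or trimethyllysine. Methylated Lys556 would therefore sit inside a longer peptide, running to the next cleavable site, with a mass the student isn't extracting. Even heavily methylated Ssa1 could give only the unmethylated short peptide, in all three replicates and with convincing fragmentation.

I'd conclude only that some Ssa1 is unmethylated at Lys556, with the methylated fraction unknown. The colleague is right that those forms could have been missed. The student should search the existing data for missed-cleavage peptides spanning Lys556 with additions of 14.016, 28.031 and 42.047 Da, then estimate occupancy using a protease such as Asp-N or Glu-C, which should put all four states in the same peptide.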